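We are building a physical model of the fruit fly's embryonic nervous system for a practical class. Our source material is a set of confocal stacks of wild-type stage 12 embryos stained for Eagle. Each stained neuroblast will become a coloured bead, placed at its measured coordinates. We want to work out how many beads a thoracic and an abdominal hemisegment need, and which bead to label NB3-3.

Start from what produces the signal. NB2-4, NB3-3, NB6-4 and NB7-3 express Eagle, giving four abdominal beads, including the NB6-4 glioblast. The thorax also forms an Eagle-positive cell provisionally called NB3-4, so it needs 4 + 1 = 5.

That addition occupies NB3-3's abdominal position, with thoracic NB3-3 one place further out. Coordinates alone therefore put the label on the wrong bead.

Because NB3-4 expresses Msh and NB3-3 does not, an Msh co-stain resolves the pair. Label the medial, Msh-positive cell NB3-4 and its lateral, Msh-negative neighbour NB3-3.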